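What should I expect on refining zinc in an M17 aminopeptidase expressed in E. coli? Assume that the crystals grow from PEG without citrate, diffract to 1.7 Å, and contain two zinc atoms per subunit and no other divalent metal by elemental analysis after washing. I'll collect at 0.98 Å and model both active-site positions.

People often worry about citrate emptying the sites, but your crystals grow without it. You are also fixing the element during refinement, which matters if it's wrong, because the free parameters then disguise the error. These enzymes can retain host manganese despite EDTA and added zinc. Modelled as zinc, it gives about 0.8 occupancy and a respectable anomalous peak, so fluorescence and data across the zinc edge normally have to decide.

That problem requires the element to be a guess, though. Yours is established by analysis of the crystals themselves, which leaves no manganese to mistake for zinc.

Go ahead with your single wavelength and ordinary zinc restraints. Expect two strong anomalous peaks, occupancies near one, and Zn–O distances of about 2.0–2.1 Å. The metals' B-factors should resemble those of their ligands, with flat residual density around them.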